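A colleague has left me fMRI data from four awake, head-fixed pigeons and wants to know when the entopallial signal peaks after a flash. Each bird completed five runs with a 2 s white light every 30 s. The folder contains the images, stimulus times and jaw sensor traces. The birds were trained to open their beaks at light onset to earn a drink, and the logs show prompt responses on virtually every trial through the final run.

My first thought with long dark gaps is sleep. A habituated pigeon with nothing to do tends to shut its eyes, so unseen flashes get averaged with seen ones. That is when I would plan overnight water restriction and a free sip with each light. These birds, however, reported the flashes right to the end. Their task already kept them attentive, so I have no reason to redesign anything or rescan.

I'll do the ordinary event-related analysis. After masking the eyes and correcting motion, I'll select the responsive entopallium from the first run. I'll detrend its signal in the remaining runs, convert each trial to percent change from the 2 s before onset, and average within each bird. Then I'll fit a double-gamma function convolved with the 2 s stimulus and read off the peak, which I expect near 5 s.

In the write-up I'll call this the response to a rewarded light, since regression cannot pull apart events that always occur together.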